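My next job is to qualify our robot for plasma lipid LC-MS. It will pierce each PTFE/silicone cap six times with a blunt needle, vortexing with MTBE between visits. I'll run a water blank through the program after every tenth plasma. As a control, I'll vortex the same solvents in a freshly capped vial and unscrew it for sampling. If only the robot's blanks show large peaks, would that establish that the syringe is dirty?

The control contains the same parts as the blank, but in a different condition: its lining has never been broken. A coated object tested whole reveals only how its coating behaves. After damage, solvent gets at the interior and can extract quite different things.

So my control tests PTFE, while the robot's blanks also test the silicone exposed by six punctures. MTBE pulls intense polysiloxane peaks out of that silicone. I would get exactly the supposed result with a spotless syringe, and might waste days on wash cycles while wrongly clearing the caps. Plasma lipids in the blanks would suggest carryover, but a ladder with 74.019 Da steps would suggest the septum.

The useful comparison is to run the entire program on blanks under the present caps and under plain PTFE discs. With no silicone behind the hole, the ladder should drop to roughly a hundredth or less. I'll fit a conical side-port needle for both sets, as our blunt one could core the discs and leave debris. Discs stay open once pierced, so vials will wait briefly at 4°C, and I'll weigh a few for evaporation. With the discs in place, I can assess carryover properly.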